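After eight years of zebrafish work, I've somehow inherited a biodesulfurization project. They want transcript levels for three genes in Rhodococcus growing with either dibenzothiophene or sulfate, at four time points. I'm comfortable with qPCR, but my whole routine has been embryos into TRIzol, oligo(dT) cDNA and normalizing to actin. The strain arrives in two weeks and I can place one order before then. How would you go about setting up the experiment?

Your qPCR skills will transfer, but three things need changing. Tough-walled Rhodococcus needs a lysis step, preferably high-dose lysozyme followed by a silica column, bacterial mRNA needs random hexamers because it lacks stable poly(A) tails, and actin needs replacing with bacterial reference genes.

Order lysozyme, an RNA column kit, RNAprotect Bacteria, TURBO DNA-free, hexamers, dibenzothiophene (DBT) and sulfur-free medium ingredients, plus 0.1 mm zirconia beads in screw-cap tubes as backup. Include primers for your targets and four candidate references, such as gyrB, rpoB, recA and sigA, then keep the most stable two.

Grow three or four independent cultures per condition at 30 °C from washed cells, with about 0.2 mM DBT or sulfate. Dissolve DBT in ethanol and match the solvent in both conditions. Sulfate represses the dsz genes, so use chloride salts, including for trace metals. Run a pilot growth curve, then sample early, mid and late exponential and early stationary phase, since growth rates may differ.

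Stabilize 2 to 5 mL in two volumes of RNAprotect, since transcripts could change during digestion, then pellet and drain. Incubate about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour, then follow the kit. Avoid TRIzol here, as it can recover RNA poorly after lysozyme. Treat with DNase and reverse transcribe 500 ng, including no-RT controls.

Check pilot extractions from both media for sharp 23S and 16S bands. If lysis is poor, borrow a bead beater and beat spare pellets in TRIzol for three 45-second bursts, cooling between them.

Add Gibbs reagent and a 2-hydroxybiphenyl standard to the order too. A blue color at pH 8 confirms desulfurization before you spend time on RNA.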